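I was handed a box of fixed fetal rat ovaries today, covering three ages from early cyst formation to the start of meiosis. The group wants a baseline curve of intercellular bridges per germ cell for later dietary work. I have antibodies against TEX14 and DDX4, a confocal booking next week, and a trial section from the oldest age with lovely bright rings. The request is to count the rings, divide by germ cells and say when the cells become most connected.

Before I count, I need to ask whether a young bridge would show up at all. In mouse ovaries, TEX14 accumulates after bridges form, labeling about half of RacGAP-positive bridges at E12.5 and about nine in ten at E14.5. If rats behave similarly, my curve could nearly double with no change in connectivity. Those proportions are not established for rats, so I have to measure my own.

First, I will add RacGAP and a membrane marker to the stain and check that the antibodies work in rat tissue. Bridges are only about 1 µm wide in mice, so I will use z-steps of 0.5 µm or less.

Second, I will hide TEX14 and mark every RacGAP ring, or bar in side view, that joins two germ cells. This is the decision that matters most. Requiring both markers would discard the same young bridges as using TEX14 alone. Because RacGAP also labels ordinary midbodies and remnants, I will confirm each position in three dimensions.

Third, I will reveal TEX14 and score each marked bridge as absent, partial or complete, counting patches as positive. Nearly all TEX14-positive bridges should also carry RacGAP. If they do not, I need to fix the staining.

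Fourth, for each ovary I will total the RacGAP bridges (B), their TEX14-positive subset (T) and the germ cells (N) in the same volume. The requested curve is B/N, and connections per cell are 2B/N. I will plot T/B separately as the maturing or mature fraction. Since T/N = (B/N) × (T/B), the original plan would have blended those two curves.

My report should also say that staining cannot prove a RacGAP-only ring is open or will persist. If the group later wants cyst sizes, that will take lineage labeling.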